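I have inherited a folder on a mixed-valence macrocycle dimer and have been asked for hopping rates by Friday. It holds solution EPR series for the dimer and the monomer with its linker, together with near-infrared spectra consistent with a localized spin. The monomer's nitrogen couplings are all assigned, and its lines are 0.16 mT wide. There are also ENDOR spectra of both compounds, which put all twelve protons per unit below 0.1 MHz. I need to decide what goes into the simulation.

Can I reuse the monomer's width? That would mislead me if much of it came from unresolved protons, since hopping would average their couplings and narrow the lines. But 0.1 MHz is only about 0.004 mT. Even twelve such protons give a Gaussian width of only around 0.01 mT, which is negligible within 0.16 mT.

I will therefore use the standard nitrogen-only model. I will give each site the monomer's couplings, fix the width at the monomer's value for each temperature, and adjust only the rate to match the dimer.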